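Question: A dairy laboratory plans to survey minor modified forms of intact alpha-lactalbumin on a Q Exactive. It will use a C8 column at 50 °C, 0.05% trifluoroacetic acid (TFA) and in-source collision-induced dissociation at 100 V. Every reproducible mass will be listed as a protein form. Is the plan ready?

Model answer: The plan assumes that a forceful setting removes everything not covalently attached. Nominal force can be a poor guide to energy delivered, and surviving complexes reproduce just as well as real species.

TFA complexes could therefore lengthen this list while obscuring faint genuine forms. On the related Exactive Plus, glycoprotein adducts can stay near 30% at 100 V, yet drop to about 3% with All Ion Fragmentation (AIF) at 10 eV, probably because the collision cell activates ions better. Whether this carries over is untested.

The plan first needs a pilot comparing no activation, 100 V and 10 eV AIF, tracking satellites at multiples of 113.993 Da and watching for fragments. If satellites resist the source voltage, adopt AIF provided it clears them. Where resolution permits, also replace all TFA with 0.05% difluoroacetic acid, as halving or blending leaves adducts.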